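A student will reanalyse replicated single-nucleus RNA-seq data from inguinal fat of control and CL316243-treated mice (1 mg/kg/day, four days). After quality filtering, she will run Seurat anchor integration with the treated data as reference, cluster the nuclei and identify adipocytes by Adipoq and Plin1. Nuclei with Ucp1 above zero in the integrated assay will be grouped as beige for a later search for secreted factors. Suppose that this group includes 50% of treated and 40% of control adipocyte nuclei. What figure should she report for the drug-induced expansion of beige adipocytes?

She should report no expansion figure from these percentages. Neither 10 percentage points nor 1.25-fold is a valid estimate, because a positive value in the integrated assay does not mean that Ucp1 was detected in that nucleus.

Anchor integration adjusts expression values to make matching cells resemble one another across datasets. With the treated data as reference, control values are shifted towards treated ones, so control nuclei with no Ucp1 reads can acquire small positive values. A threshold of zero counts all of these as beige. The control figure of 40% is therefore probably much inflated, and the drug's effect understated.

One might wonder whether a different integration algorithm would produce a different beige cluster. Cluster boundaries could shift, but adipocytes are readily recognised by Adipoq and Plin1, and her beige group is defined by a threshold. The error lies in treating corrected values as measurements, which changing algorithms would not fix.

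She should keep integration for clustering, then return to the uncorrected RNA counts. She can calculate the Ucp1-positive fraction of adipocyte nuclei in each biological replicate, allowing for sequencing depth and ambient RNA, and support the assignment with genes such as Cidea and Cox8b. The comparison of those fractions is the figure to report. The search for secreted factors should also use this regrouping and uncorrected counts, aggregated by replicate.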